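A big retained peak on a boronate column looks like proof of a heavily sugar-modified protein, but I'd be wrong to assume so. With acidic proteins, the standard salty loading buffer can hold back unmodified molecules too, possibly because it damps the repulsion between protein and column.

My other reading concerns RNase P, which cuts RNA. A dose of DMSO that is harmless with a stripped-down substrate in high salt inhibits it with a more lifelike substrate in lower salt, perhaps by unsettling the RNA. One signal rises and the other falls, but both errors come from a bulk ingredient carried over from another application.

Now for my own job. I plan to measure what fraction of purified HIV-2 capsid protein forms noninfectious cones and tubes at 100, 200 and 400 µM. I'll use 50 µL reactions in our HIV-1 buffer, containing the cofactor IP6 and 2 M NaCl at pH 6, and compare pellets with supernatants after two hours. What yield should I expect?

I'm varying the scarce component while leaving the overwhelming one alone, and at that ratio its faintest effects could dominate. My borrowed NaCl matches the column buffer and the DMSO. Those cases can't give me a direction or a mechanism, but this protein is reported not to assemble in 0.5–3 M NaCl, even with IP6. I may get three empty pellets and wrongly infer that I need still more protein.

Unlike the column, this calls for replacing the anion: 1 M glutamate can bring assembly within minutes. Since groups have had differing outcomes, I'll keep a NaCl series at matched pH for comparison. The main series gets 1 M potassium glutamate, 1 mM IP6 and 50 mM HEPES for an hour at 37 °C. I'll move to pH 7.0, because an acidic reaction would mostly give spheres, and put some on grids before spinning.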